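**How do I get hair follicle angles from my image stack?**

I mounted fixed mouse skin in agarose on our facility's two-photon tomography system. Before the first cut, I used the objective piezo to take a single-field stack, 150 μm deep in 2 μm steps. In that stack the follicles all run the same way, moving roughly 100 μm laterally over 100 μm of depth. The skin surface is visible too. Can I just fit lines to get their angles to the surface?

Yes, line fitting is the right approach for this stack.

These systems can produce false tilt when a volume is assembled across many physical sections. Small shifts, probably from the blade and also from stitching each plane separately, can add up to a few hundred microns. For those volumes, you embed fluorescent spheres and use their centres to solve for each plane's offset. You acquired one field by moving the focus before any cutting, so those errors had no opportunity to arise.

1. Convert the voxel coordinates to microns. Use the facility's usual axial calibration for your objective and sample medium.
2. Outline each follicle in the planes where it is clearly visible, and record the centroid of each outline. Leave out profiles clipped by the image border.
3. Choose a comparable straight segment in every follicle, and fit x = az + x₀ and y = bz + y₀. Its direction is v = (a, b, 1). Look at the residuals to make sure that a straight line describes it well.
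4. Mark points on the nearby skin surface and fit z = px + qy + c. The surface normal is n = (−p, −q, 1).
5. Calculate the angle to the surface as arcsin[|v·n|/(|v||n|)]. If the surface is level, the displacement you describe corresponds to about 45°.
6. If you also want the direction of lean within the image, calculate atan2(b, a) and relate it to the way you oriented the skin.
7. Report the mean and spread of the angles, stating that they are measured from the surface. For comparisons between groups, treat each animal as the replicate.

The shared direction is what you would expect, since mouse coat follicles normally slope in line with their neighbours. You can interpret it as anatomy and use the data you already have.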